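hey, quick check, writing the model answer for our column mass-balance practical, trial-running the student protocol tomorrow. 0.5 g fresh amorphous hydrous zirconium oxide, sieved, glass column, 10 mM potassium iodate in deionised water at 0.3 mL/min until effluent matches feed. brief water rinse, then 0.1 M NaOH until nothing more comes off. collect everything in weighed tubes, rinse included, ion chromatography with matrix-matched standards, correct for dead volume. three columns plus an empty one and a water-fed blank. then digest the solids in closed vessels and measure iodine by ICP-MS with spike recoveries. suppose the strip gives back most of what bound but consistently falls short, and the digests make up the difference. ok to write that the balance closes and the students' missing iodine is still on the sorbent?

The proposed statement rests on adding liquid measurements from ion chromatography to a solid measurement from ICP-MS, so it matters whether the two methods could agree for the wrong reason.

Bound iodate is calculated as feed minus effluent, and a calibration difference between water and sodium hydroxide could create an apparent shortfall in the strip. Matrix-matched standards address that. Iodate left between the grains or removed by rinsing could also be miscounted as bound, but the dead-volume correction and collected rinse account for it. Weighed tubes remove reliance on the nominal flow rate, and the empty column tests for losses to glass and tubing.

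The digest deserves more scrutiny because iodine can volatilise from acid, carry over between samples and respond differently according to its chemical form. Closed vessels limit escape, spike recoveries check losses and matrix effects, and the digested water-fed solid reveals background iodine. A spike cannot prove that trapped iodine was fully released, but incomplete release would leave the balance short rather than close it. An unrelated positive bias would have to match the deficit across three columns while escaping these checks, which is unlikely.

Reduction to iodide could hide iodine from an iodate measurement, although this feed contains no obvious reductant. Moreover, iodine lost in the liquid would not reappear in the solid. Residual strip solution should contribute little once the effluent is clear of iodate. Retention itself is chemically plausible, since amorphous hydrous zirconia can hold anions in slowly accessible pores or trap them as it ages in alkali.

If the trial gives the supposed result, the model answer can go ahead as planned, and confidence in that reading is high. It is reasonable to write that the balance closes within measurement uncertainty and that the iodine not recovered by this strip remains on the sorbent. The digest measures that location directly, so the conclusion holds without identifying the retained species or claiming that it is bound permanently.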